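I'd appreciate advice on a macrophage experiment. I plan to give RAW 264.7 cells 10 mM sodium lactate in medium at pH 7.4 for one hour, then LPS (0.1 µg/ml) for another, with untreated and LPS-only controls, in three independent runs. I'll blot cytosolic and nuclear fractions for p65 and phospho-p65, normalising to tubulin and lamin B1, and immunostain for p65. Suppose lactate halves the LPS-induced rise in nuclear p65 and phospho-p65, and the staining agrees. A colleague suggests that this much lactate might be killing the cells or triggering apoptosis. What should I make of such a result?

The telling detail is that the cells see sodium lactate at pH 7.4 for only two hours. There is no acid load, and the added osmolality is roughly 20 mOsm/kg, about 7% of the medium's. Blood lactate reaches 10 mM during hard exercise, and RAW 264.7 cultures can accumulate that much through their own glycolysis.

For your colleague's explanation to work, a large share of the cells would have to be dying within those two hours, which is very unlikely with such a mild exposure. Simple cell loss would also be corrected by normalising to lamin B1, while staining shows where p65 sits in individual cells, and widespread shrinkage or nuclear condensation would be conspicuous there.

I would take the result as evidence that lactate pretreatment dampens early LPS-induced NF-κB activation, roughly halving the nuclear accumulation of p65 at one hour. Because total and phosphorylated p65 fall together, the simplest reading is that less p65 accumulates in the nucleus, with a similar fraction of it phosphorylated.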